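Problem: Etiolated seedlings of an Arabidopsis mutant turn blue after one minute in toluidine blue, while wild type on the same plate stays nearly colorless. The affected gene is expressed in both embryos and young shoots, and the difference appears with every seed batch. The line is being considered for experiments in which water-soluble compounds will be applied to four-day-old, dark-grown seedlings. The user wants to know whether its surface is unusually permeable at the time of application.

Diagnosis: Accept the result as evidence of a more permeable seedling surface. Seedling staining becomes misleading when it is used to judge the cuticle built during seed development, because a line can seal normally as an embryo and leak after germination. That question requires staining dissected embryos that are fully expanded but still immature. Here, the compounds will be applied to etiolated seedlings, so the material tested is the material of interest. When the weakness first arose does not affect the decision.

Action: Continue with the ordinary assay at the planned treatment age. Expose stratified seeds to light for six hours and grow them in darkness for four days. Flood the plates for one minute with 0.05% (w/v) toluidine blue containing 0.4% (v/v) Tween 20, then rinse gently. Photograph both genotypes alongside undyed controls, and record how many seedlings stain and how extensively.

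Limit: The test measures entry of one hydrophilic dye. Check uptake of the intended compounds separately if the experiment depends on it.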